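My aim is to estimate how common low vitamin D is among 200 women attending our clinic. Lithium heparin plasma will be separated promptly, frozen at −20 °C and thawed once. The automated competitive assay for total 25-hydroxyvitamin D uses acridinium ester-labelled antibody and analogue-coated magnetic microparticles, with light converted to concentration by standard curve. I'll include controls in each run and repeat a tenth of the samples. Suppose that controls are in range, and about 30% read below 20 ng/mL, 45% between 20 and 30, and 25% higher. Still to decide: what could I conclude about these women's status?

About 30% of these women (95% confidence interval roughly 24–36%) would be deficient by the common 20 ng/mL cutoff. Another 45% would be insufficient if the target is 30 ng/mL, although some guidelines consider that range adequate, and 25% would be sufficient.

Could using heparin plasma distort this? Readings would need to shift by a few ng/mL to change the picture. However, 25-hydroxyvitamin D stays in the liquid when blood clots, and reagent dilution and particle washing leave heparin and fibrinogen little influence, so plasma and serum generally agree closely. The analyte also tolerates one thaw well. With controls in range, I could conclude that low vitamin D is common among our attendees.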